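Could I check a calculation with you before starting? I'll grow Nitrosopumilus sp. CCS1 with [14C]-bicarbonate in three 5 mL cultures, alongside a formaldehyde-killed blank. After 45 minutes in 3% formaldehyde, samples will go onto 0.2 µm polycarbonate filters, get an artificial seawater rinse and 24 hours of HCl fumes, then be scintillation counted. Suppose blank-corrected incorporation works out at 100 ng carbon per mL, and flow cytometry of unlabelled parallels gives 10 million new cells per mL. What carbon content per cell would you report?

Your division gives 100 ng over 10 million cells, or 10 fg each, so the question is whether handling loses much labelled biomass.

The filter is the first candidate, since Nitrosopumilus is only about 0.2 µm wide, and escaped cells would still appear in your cytometry count. The rods are considerably longer than the pores are wide, though, and formaldehyde stiffens them, so gentle vacuum should retain most. Even 10% passage would only move the true value to 11 fg, while a twofold error would require losing half. You can check by running an unlabelled filtrate through the cytometer.

Formaldehyde can also leak small metabolites, but most carbon is in macromolecules that stay put, so I would expect a loss of roughly a few percent. Any carbon the fixative adds is unlabelled and goes uncounted. The seawater rinse avoids osmotic shock, and HCl fumes remove carbonate without washing organic material away. Polycarbonate and such a thin cell deposit should interfere little with quench-corrected counting.

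I would report about 10 fg carbon per cell, or 0.83 fmol, which is reasonable for such a small archaeon. Describe it as bicarbonate-derived carbon retained per new cell, since it excludes released organic carbon.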